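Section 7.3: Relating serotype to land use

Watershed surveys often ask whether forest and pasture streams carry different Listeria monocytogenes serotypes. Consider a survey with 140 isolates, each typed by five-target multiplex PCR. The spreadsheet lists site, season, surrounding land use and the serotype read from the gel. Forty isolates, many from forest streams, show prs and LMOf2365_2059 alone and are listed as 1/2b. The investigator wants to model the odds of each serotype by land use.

The serotype column needs verifying before any model is fitted. The PCR detects markers that strains can gain or lose while keeping their antigens. Although this two-band profile usually means 1/2b, 3b or 7, it also occurs in serotype 4b of sequence type (ST) 782, which lacks LMOf2365_1900. Certain 1/2a strains produce it too, having lost lmo0737 and acquired LMOf2365_2059. Both groups live in surface water, so a local cluster could create a false association between 1/2b and forest.

Store band profile and serotype in separate columns. Sequence the forty isolates and cluster them by core-genome multilocus sequence typing with references of known serotype. True 1/2b falls in lineage I and 1/2a in lineage II, but ST782 is also lineage I, so identify the clone as well. Full O and H serology is an alternative. Repeated or in silico PCR merely reports the same gene content.

Fit the model to the verified assignments, labelling the remainder unconfirmed. No general error rate is known, so estimate yours as isolates reassigned divided by isolates of this profile independently checked.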